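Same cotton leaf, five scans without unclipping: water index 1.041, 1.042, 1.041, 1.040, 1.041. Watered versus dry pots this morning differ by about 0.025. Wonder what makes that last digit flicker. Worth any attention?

No, that flicker is ordinary detector noise, perhaps with a little lamp fluctuation and rounding. My five scans have a standard deviation of about 0.0007, so the treatment difference is roughly 35 times larger, and there is no steady drift to suggest that the clip is heating or drying the leaf.

Scanning without unclipping only tells me about instrument repeatability, though. Position on the leaf and differences between plants will matter more, so the 0.025 needs judging against variation among pots. I'll take one reading at each of two or three spots on the youngest fully expanded leaf, avoid the main veins, and average them per plant. Beyond that, I can carry on, alternating watered and dry pots and refreshing the white reference every 10 to 15 minutes.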